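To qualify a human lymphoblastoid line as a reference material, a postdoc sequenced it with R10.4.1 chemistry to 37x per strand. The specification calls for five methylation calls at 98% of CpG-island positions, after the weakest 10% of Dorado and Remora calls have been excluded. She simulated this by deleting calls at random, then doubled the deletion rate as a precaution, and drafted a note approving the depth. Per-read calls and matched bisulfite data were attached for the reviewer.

Approval should wait, because the real filter may well miss the specification. With this sort of pipeline, a sensible starting assumption is that about a tenth of island positions will fall below five calls through filtering alone. Random deletion spreads the damage so that nearly every position survives, even at twice the rate. Real low-confidence calls gather at specific positions, where further reads are likely to fail too.

The deciding check uses files she already has. She should fix one threshold across the genome and list, for each position on each strand, all calls (N) and accepted calls (V). The number of island positions with N ≥ 5 and V < 5, divided by all island positions, is the filter loss. The fraction with N < 5 should be stated beside it. Together they must not exceed 2%.

The same breakdown is needed across GC-content bins and for promoters, classed as CpG-rich or CpG-poor at an observed-to-expected ratio of 0.6. Any power figures supplied to users should come from the measured V in their target regions.

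Among positions that pass, she should label those with (N − V)/N above 0.10, the global exclusion rate, and rerun her summaries without them. Plenty will cross that line by luck, but collectively they can carry more errors.

She should then read the bisulfite values for lost, labeled and unlabeled positions as three groups. Loss seems to fall mainly on unmethylated positions, which could make the reference look more methylated than it is. Agreement at jointly called positions would not expose this.

If the specification is missed, she can try a more permissive threshold or a second caller, verifying accuracy for each. Success with a second caller does not justify simply removing the first one's filter.

My starting estimate is tentative, and any change of model, chemistry or strand pooling calls for a recount. Her simulation is defensible only if failures per position prove approximately binomial.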